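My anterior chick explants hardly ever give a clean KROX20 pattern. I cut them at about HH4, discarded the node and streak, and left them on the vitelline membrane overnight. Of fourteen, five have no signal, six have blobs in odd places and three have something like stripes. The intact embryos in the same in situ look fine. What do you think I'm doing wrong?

My best bet is that the explants are being distorted as they grow, with stage and the cut explaining the blanks. Your intact embryos largely clear the in situ. In order, I'd consider these causes:

1. The slot left by the streak stays open. The two halves of the neural plate then fold separately, collide and push backwards into the gap, which can scramble the stripes. Remove excess yolk and fluid, and push the cut edges together with an eyelash knife. Then limit spreading by burning spots in the membrane all round the explant with a soldering iron at about 250°C. Practise getting close enough to keep the slot shut without scorching tissue.

2. The cut leaves variable amounts of hindbrain. Its precursors lie close to the node at HH4, so a slightly anterior cut can lose them. Remove the node and streak as a narrow strip, keep the epiblast beside the node, and measure each cut with a graticule.

3. They're fixed too early. KROX20 appears around the early somite stages, with the second stripe following the first, and explants can lag. Allow 24 hours or more, until cultured siblings reach HH10 to HH11.

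4. The starting stage varies. Younger pieces have had less exposure to organiser signals, while older ones may retain axial mesendoderm. Use full-length streaks with no head process. Even then, your share of blanks wouldn't be unusual.

To tell these apart, cut about eight explants as before and eight closed and confined, plus a few that keep the node. Put DiI spots on the anterior midline and beside the cut, photograph them at the start and end, and stain for KROX20 with OTX2 or SOX2. Add CHORDIN to catch residual or regenerated node. Photograph the dye before fixing, because methanol and detergent can strip it.

If the spots are displaced and closing the slot improves the stripes, it's distortion. Neural tissue without KROX20 suggests the cut, stage or timing, whereas no neural signal suggests young or unhealthy pieces.

If pieces still distort, trim off the outer rim of the area opaca, and culture them in collagen gel if they curl up. Should only those with a node make stripes despite all this, you may be seeing a real effect of removing it.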